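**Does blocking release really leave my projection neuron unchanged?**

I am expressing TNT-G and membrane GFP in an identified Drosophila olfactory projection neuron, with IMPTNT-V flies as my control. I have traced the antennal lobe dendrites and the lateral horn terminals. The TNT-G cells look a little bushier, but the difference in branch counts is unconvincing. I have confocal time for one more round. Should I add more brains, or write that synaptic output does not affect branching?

Spend that round on a design that includes flies with only the driver and GFP. IMPTNT-V can alter branching slightly and may retain some activity. If it nudges your neuron the same way as TNT-G, the gap between them understates the effect, however many brains you add.

1. Raise GFP-only, IMPTNT-V and TNT-G flies together, with the same driver, reporter and background. If time runs short, image fewer regions and keep every genotype.

2. Trace individually labeled cells, scoring dendrites and terminals separately. Gains in one can cancel losses in the other.

3. Call the regional means R (GFP only), I (IMPTNT-V) and T (TNT-G). Put confidence intervals on T − R, the total change, I − R, the control's own shift, and T − I, the extra effect of active toxin. Since T − I = (T − R) − (I − R), a control that moves a fifth as far as the toxin would cost you a fifth of your signal.

4. Read I − R first. Call the control neutral only if that interval rules out shifts you would care about, which takes more than a nonsignificant test. If I falls between R and T, your present comparison may be too small. If I and T move equally, you cannot yet separate residual activity from nonspecific effects.

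5. Compare GFP brightness across genotypes, because faint twigs are easily missed.

6. Repeat with Kir2.1 before blaming lost neural activity. Tetanus toxin disrupts vesicle trafficking and might impair growth directly, and dominant-negative Shibire shares that weakness.

The evidence for the control's shift comes from a single cell type, and its cause is unsettled, so there is no correction factor to borrow. Your two groups could suffice for a dramatic phenotype. For one as faint as yours, you need to measure the baseline.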